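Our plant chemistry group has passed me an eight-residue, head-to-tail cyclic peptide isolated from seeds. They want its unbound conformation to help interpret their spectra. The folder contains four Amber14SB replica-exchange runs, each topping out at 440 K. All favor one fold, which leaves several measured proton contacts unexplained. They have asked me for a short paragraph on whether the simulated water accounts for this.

I cannot judge the water yet. All four runs could be caught behind one barrier, where consecutive ψ angles must rotate jointly. I will look for two-way flips, then raise the ceiling alone. Losing that fold at 300 K would point to trapping. Simulated tempering and Amber96 ψ terms get separate trials. For a candidate structure, I will cluster equal samples from different protocols, because false folds tend not to recur. The evidence comes mostly from rigid designs, so I must check this natural product's candidate against the measured contacts.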